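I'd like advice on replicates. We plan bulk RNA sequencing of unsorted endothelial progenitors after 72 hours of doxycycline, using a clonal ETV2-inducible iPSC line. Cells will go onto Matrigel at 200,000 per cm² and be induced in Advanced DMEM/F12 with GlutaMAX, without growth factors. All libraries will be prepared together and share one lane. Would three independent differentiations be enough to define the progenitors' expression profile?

Sequencing batch effects are the usual concern, but a single preparation and lane take care of those.

I'm more interested in the fact that you will measure a whole population on the assumption that it has all converted. When conversion depends on the surroundings as well as the trigger, an unsuitable medium leaves a similar mixture every time, and replicates agree on the wrong answer.

With ETV2 alone, Advanced DMEM/F12 gives only about 30% CD31+CD144+ cells. Its insulin probably contributes, although the full reason is unknown. Most of your sample would be other cells, whose transcripts you would attribute to progenitors.

Three differentiations are a reasonable start once you change to plain DMEM/F12, which is insulin-free. Keep your density, and check that the monolayer is nearly confluent a day after seeding. Rinse off the maintenance medium and feed 1 µg/mL doxycycline in the plain medium daily, leaving out serum, ITS and standard B-27. Plate spare wells, because you will harvest fewer cells than you seed. Stain a portion of each 72-hour harvest, looking for over 95% double-positive cells, before you commit its RNA to a library.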